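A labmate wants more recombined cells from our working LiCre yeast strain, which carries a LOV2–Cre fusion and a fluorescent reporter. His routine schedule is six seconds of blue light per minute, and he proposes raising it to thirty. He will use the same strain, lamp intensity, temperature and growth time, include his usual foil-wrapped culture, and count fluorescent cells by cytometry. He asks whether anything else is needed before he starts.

The essential step is to run the foil-wrapped culture alongside the illuminated one, as he already intends. That shows how much recombination is due to light.

A variant screen becomes necessary when LOV2 recovery is changed by mutation. Such mutants often work in the dark, though labs differ in what they find, so each needs checking against its parent. He is leaving the protein unchanged, and LiCre recombination rises as illumination goes from 10% to 50% of the cycle. He should set the timer to thirty seconds and go ahead.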